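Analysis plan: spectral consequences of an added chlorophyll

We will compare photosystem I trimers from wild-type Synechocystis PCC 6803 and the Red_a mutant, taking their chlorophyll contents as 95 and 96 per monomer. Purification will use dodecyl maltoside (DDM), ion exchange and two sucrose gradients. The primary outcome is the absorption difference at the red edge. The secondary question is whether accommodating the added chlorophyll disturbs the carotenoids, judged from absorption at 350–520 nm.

Two gradients suffice for the primary outcome. The secondary outcome requires a third, because unequal loosely bound carotenoid can remain, and a wild-type excess depresses the difference spectrum at 350–520 nm even with all structural carotenoids present. The additional run largely removes this signal and scarcely alters the red difference.

Both stocks will be diluted to 50% with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM and centrifuged on 10–30% sucrose gradients in that buffer (242,832 × g, 12 hours). Starting samples and recovered trimers will be scanned at room temperature, at an optical density of 0.8 at 680 nm, in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% DDM.

At each stage we will calculate 96 × (mutant spectrum / its 550–750 nm area) − 95 × (wild-type spectrum / its 550–750 nm area). Both curves will be reported, since repurification would also erase any real strain difference in loose pigment.

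We expect any blue-green dip to fade while the red feature holds, and will then classify that dip as loose carotenoid. The secondary outcome will be scored from the third-gradient curve.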